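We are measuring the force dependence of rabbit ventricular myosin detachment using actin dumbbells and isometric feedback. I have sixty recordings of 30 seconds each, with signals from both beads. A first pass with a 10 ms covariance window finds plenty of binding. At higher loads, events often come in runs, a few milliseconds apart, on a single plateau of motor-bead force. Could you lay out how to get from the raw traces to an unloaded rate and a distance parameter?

The telling detail is that force stays on one plateau throughout a run. A released filament should let it relax, so each run is probably one attachment. Under feedback, covariance can surge for less than about 5 ms without release, even as far as its unbound mean.

Treating those surges as endings inflates the slow, high-load rates proportionally most and shrinks the distance parameter. It also pulls early fragments' forces toward zero, since their baselines land on the plateau. Work in this order.

1. Keep the 10 ms window if it is the shortest that resolves both states, and fit two Gaussians to the covariance of each recording.
2. Collect all trips from the unbound mean to the bound mean and back. Place their boundaries at the threshold giving the least overlap.
3. Define a baseline band from the mean and noise of motor-bead force in neighboring long unbound stretches.
4. Make the key correction by bridging every gap that is both shorter than 20 ms, twice the window, and free of any return to that band. Using gap length alone would absorb true rebinding.
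5. Only now exclude events below the 20 ms dead time.
6. Average force from 2 ms after onset until 2 ms before the last detachment. Subtract the baseline that follows, starting about 4 ms after release if your instrument has relaxed by then.
7. Fit k(F) = k₀ exp(−Fd/kBT), where F is resisting force, d is the distance parameter and kBT is thermal energy. For durations t in seconds, use the likelihood k exp[−k(t − 0.020)].

Overlay the bridged events on the force traces, and report the fraction bridged. The gap limit is not a tested optimum, so refit with other limits and with no bridging. Review events near zero force, where the force test says little, and remember that sluggish feedback can hide a real release followed by quick rebinding.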